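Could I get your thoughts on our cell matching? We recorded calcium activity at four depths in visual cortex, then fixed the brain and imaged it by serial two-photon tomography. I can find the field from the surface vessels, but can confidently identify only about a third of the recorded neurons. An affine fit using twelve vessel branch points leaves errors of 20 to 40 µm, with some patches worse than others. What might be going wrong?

My best bet is that the tissue has deformed unevenly, which an affine fit cannot capture. Fixation changes its dimensions, and cortex flattened under a cranial window regains its curvature. Errors of 20 to 40 µm exceed the spacing between neighbouring neurons, so matches become ambiguous. If your twelve landmarks are mostly superficial, the fit is also poorly constrained at depth.

Plot the residuals as vectors in three dimensions. Neighbouring vectors pointing the same way suggest local deformation, while an isolated large one suggests a misidentified branch. Errors growing with depth point to tilt or axial scaling, and errors growing towards the field edges suggest scan distortion, which you can calibrate with a grid slide. Jumps at tile or section boundaries mean the reconstruction needs fixing first.

I would then register in two stages, placing each functional plane within an in vivo structural stack, and warping that stack to the fixed volume with a thin-plate spline in BigWarp. Aim for 40 to 60 landmarks spread across the field and all four depths. Your confidently matched neurons are a good start, supplemented by capillary junctions and branches off penetrating vessels. Work outwards from the good patches, refitting as you go. Hold back about ten landmarks to test accuracy, since the spline passes exactly through those you give it, and aim for errors of 5 to 10 µm or less.

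If cells remain missing in well-aligned patches, check your tomography plane spacing, because steps much above 10 µm can skip somata. Fixed GCaMP can also be dim, and its brightness is a poor guide to which cells were active. Without a structural stack, fit each plane separately using vessel shadows, and leave ambiguous cells unmatched.

For the next animal, take an in vivo stack at 2 µm steps with an intravascular dye, co-express a nuclear red marker, label the vessels at perfusion, and sample the fixed region every 2 to 5 µm in depth.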